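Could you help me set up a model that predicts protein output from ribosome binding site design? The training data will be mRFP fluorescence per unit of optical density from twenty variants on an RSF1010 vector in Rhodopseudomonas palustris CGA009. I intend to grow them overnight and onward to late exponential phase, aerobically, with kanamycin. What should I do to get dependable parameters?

Bulk fluorescence reflects plasmid dosage as well as translation. Aerobic CGA009 keeps growing in kanamycin with under one RSF1010-mRFP copy per chromosome, so your model would read missing plasmids as weak translation. Swap in a gentamicin marker and use 300 µg/mL gentamicin sulfate. For three transformants per variant, measure marker copies per chromosomal dxs by qPCR at harvest, with wild-type and same-marker pBBR1-mRFP controls. Expect about half the cells to stay dark even then, and count them by flow cytometry. Train on variants whose clones all show several copies and consistent fluorescence.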